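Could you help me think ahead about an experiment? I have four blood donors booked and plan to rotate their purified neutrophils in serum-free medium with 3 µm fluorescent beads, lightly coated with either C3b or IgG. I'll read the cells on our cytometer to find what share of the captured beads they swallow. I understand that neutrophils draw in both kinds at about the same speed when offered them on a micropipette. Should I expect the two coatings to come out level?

A bead adds to a cell's fluorescence whether it is inside or stuck to the surface, but only the surface bead can be reached by a quencher added afterward. That difference lets you measure the share you want.

I would not expect a tie. Without serum, suspended human neutrophils internalize most of their IgG beads and leave a larger share of C3b beads outside, probably because engulfment starts less often on C3b. Pull-in speed describes only engulfment that is already under way. The gap is not guaranteed for every bead preparation, so measure yours as follows.

1. Use beads carrying an Atto647-labeled oligonucleotide. Match the surface densities of C3b and IgG before crediting any difference to the opsonin.
2. Test both coatings on each donor's cells, keeping some cells free of beads for background.
3. Shake ten beads per cell at 37°C for 25 minutes.
4. Stop on ice and split each sample. Add buffer to one half and complementary quencher oligonucleotide, at 1 µM final, to the other.
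5. Leave both on ice for ten minutes, fix them and run the cytometer. Confirm that free beads given quencher go dark.
6. Using the same neutrophil gate throughout, calculate (quenched mean − background) / (buffer mean − background).
7. Compare that fraction between coatings within each donor. A lower value means more bound beads stayed outside, which you can confirm by confocal microscopy.

Step 6 is where the choice of statistic matters most. Most neutrophils that bind C3b beads internalize at least one, and that one keeps the cell positive however many remain outside. The percentage of positive cells can therefore barely move while the mean drops substantially.

Plan for a lower surviving fraction with C3b, and make that fraction your primary outcome.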